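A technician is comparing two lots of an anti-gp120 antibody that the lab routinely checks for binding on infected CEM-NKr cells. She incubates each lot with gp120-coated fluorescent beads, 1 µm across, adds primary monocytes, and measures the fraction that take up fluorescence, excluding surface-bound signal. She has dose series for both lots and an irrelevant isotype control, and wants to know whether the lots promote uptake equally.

Uptake requires enclosure, which can fail with whole CEM-NKr targets, probably because of their size. Labs differ on this, so check such targets against primary CD4+ T cells. Here the targets are 1 µm beads, which monocytes readily enclose, and the ordinary calculation applies.

The positive percentage with test antibody, T, is approximately background uptake, B, plus specific uptake, S. The isotype control estimates B, giving S = T − B. Calculate S at each dose and compare the lots' curves against replicate variation, keeping the beads as targets.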